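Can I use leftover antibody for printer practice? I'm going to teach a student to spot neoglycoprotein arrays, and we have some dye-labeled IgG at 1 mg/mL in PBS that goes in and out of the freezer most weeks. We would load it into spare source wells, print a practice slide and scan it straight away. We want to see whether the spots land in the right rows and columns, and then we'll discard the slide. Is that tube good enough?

Yes, use it. Repeatedly freezing IgG in plain PBS matters when you apply the antibody to a neoglycoprotein array and interpret what it binds, since it can acquire false signals that look selective. On your slide, the IgG only carries a dye to wherever the printer puts it. You are reading positions, and no conclusion depends on glycan recognition. Thaw the tube, load the wells, print and scan as usual. Then compare the image with your intended layout and adjust the alignment if any rows are out of place.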